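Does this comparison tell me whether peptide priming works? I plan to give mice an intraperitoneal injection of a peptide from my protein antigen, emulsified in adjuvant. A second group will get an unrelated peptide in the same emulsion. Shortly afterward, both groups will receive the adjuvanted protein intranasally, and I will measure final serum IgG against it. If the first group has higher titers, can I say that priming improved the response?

Both of your groups receive a peptide, so neither shows the titer without one. In mice, at least one unrelated priming peptide lowers IgG against an intranasal protein about threefold, although the priming adjuvant alone does not. Beside such a control, a test peptide that changes nothing looks helpful.

Add an adjuvant-only group, plus a buffer-only group to measure the adjuvant's effect, and give every group identical protein immunizations. Run ANOVA on final log titers and examine the confidence interval for each peptide's difference from adjuvant alone. If the control is lower, report that suppression and judge your peptide against adjuvant alone.

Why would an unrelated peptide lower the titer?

The cause is unknown. The response to it might divert immune resources, or something about that peptide or its preparation might be responsible. The drop is established for one peptide, protein and regimen, and nobody knows how many controls share it. The design works under either explanation, so add the groups and claim improvement only if your peptide exceeds both adjuvant alone and the control.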